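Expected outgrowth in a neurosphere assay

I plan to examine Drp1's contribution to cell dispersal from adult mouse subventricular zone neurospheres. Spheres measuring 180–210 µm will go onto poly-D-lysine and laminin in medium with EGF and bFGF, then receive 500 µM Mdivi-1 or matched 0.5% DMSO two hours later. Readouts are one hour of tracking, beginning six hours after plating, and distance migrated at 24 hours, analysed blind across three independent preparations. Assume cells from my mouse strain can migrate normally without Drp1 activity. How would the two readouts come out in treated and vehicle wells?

Mdivi-1 is sold as a Drp1 inhibitor, but it also inhibits mitochondrial complex I at the tens of micromolar normally used on cells. Your 500 µM is roughly ten to twenty times that, and is likely to exceed its solubility in medium containing 0.5% DMSO. The cells would face a saturating dose, probably with precipitate, and impaired respiration and general toxicity can stop them moving whether or not they need Drp1. Matched DMSO and blinding do not control for this.

Vehicle wells should show active movement at six to seven hours and a broad halo of cells at 24 hours. Treated cells, already exposed for four hours when tracking begins, will most likely move more slowly. By 24 hours, expect much less outgrowth, probably with rounded, detached or dying cells.

Both readouts would thus suggest a requirement for Drp1 that your cells do not have. Test its role by knockout, knockdown or dominant-negative Drp1 instead. If you keep Mdivi-1, titrate around 10–50 µM, measure viability and include drug-treated cells lacking Drp1.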